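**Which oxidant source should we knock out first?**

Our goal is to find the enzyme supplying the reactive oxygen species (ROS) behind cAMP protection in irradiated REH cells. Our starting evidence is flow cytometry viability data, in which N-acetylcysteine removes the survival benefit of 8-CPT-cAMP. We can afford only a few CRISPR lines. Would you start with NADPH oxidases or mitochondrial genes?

Hold off on ordering guides, because you haven't yet established that ROS is required. N-acetylcysteine plus 8-CPT-cAMP kills REH cells even without DNA damage. At 10 mM and 100 μM respectively, expect to lose around a third or more. Either alone looks harmless, and the killing appears separate from ROS depletion, since ascorbate doesn't reproduce it. No normalization will salvage that dataset.

Retest the premise with ascorbate. First compare the unirradiated ascorbate-agonist pair against each component and vehicle. Clear excess death means you need a different scavenger.

If it passes, run those four groups at 0 and 10 Gy. Preincubate with 100 μM ascorbate for 60 minutes, then with 100 μM agonist for another 45. Read CellROX Green two hours after irradiation and propidium iodide at 24 hours. Protection is how far the agonist reduces 1 − (irradiated viability / matched unirradiated viability).

Make the knockouts if ROS and protection both decline and another compatible scavenger agrees. If protection survives a verified drop in ROS, your money is probably better spent elsewhere.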